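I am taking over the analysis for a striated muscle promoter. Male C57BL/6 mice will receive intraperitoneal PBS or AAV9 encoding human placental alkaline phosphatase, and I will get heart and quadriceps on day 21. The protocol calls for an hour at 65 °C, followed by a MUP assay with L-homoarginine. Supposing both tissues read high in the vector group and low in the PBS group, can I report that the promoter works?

My conclusion depends on whether the activity left after heat and inhibitor belongs to the reporter. The place where that assumption fails in these mice is kidney, whose homogenates read high even after PBS alone. For a kidney claim, I would need activity above vehicle kidney and support from staining or reporter mRNA.

My samples, though, are heart and skeletal muscle. Neither has comparable background in this strain and sex, at this time point, under this protocol. Low PBS readings would show the same thing on my own plate. Whatever produces the kidney signal, it gives me no reason to distrust these tissues, so the ordinary workflow will do.

1. I will homogenize the tissues and measure protein so that I can load 30 µg in each well.

2. I will heat all the extracts at 65 °C for the full hour, handling the PBS and vector samples together.

3. I will set up the plate with L-homoarginine, a buffer blank and placental phosphatase standards, then add MUP and follow the fluorescence.

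4. I will fit the linear part of each trace, subtract the blank slope, and convert to reporter activity using the standards. Anything above their range gets diluted and rerun.

5. I will compare treated heart with PBS heart and treated quadriceps with PBS quadriceps, counting each mouse as one replicate.

I have no reason to exclude either tissue or hold up the result for confirmatory staining. Sections would help if I were asked which cells express the reporter, but the question here is whether the promoter drives expression in these two tissues.

If the vector group is high and the PBS group is low, I will credit the reporter and write that the promoter is active in heart and quadriceps.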